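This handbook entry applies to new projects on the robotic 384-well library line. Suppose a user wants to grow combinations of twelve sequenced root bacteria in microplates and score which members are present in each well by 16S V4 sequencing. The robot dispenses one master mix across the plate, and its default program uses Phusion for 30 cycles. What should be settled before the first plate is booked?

Thirty cycles of Phusion on a simple V4 mixture can give around 8% chimeric reads, against about 1% for the less accurate AccuPrime. Automated pipetting does nothing to prevent this.

1. Mix DNA from the twelve strains, because known sequences let you recognise hybrids between them.
2. Amplify the mixture on the robot with Phusion, AccuPrime and KAPA HiFi. The last two tend to make several times fewer chimeras, though your own reaction conditions might change the order.
3. Run each enzyme at 30 and 25 cycles and record yield, since fewer cycles give fewer chimeras but less product.
4. Sequence the products and use mothur's seq.error to score them against every possible chimera of the references. UCHIME alone can overlook a tenth to half at these cycle numbers.
5. Record the denoised error rate, because higher fidelity still helps there.

Change the master mix if a candidate clearly lowers chimeras with similar yield and acceptable errors. Otherwise keep Phusion. Use the fewest cycles that give enough product, and lock that program for all plates.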